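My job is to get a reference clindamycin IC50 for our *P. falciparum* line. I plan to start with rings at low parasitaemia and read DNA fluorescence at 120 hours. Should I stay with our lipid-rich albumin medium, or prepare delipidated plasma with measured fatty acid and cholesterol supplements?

Clindamycin kills late, but 120 hours covers the second cycle.

The drug damages the apicoplast, where isoprenoids are made, and I am only measuring growth. Could something else keep that outcome up? Dendritic cells on galactose hide their reduced glycolysis by respiring more. With fosmidomycin, parasites do something comparable, scavenging enough lipid from 10% plasma, probably geranylgeraniol, that delipidation drops the IC50 roughly threefold. Neither of my candidate media would stop scavenging altogether.

For that to mislead me, though, background salvage has to protect against my drug in my medium. For clindamycin in albumin medium, losing the prenol kinase needed for salvage makes no clear difference to sensitivity. I have no reason to take on an extraction.

I'll stay with albumin, run twofold dilutions with the usual drug-free and uninfected controls, and report the IC50 from three independent cultures, stating the medium and exposure time.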